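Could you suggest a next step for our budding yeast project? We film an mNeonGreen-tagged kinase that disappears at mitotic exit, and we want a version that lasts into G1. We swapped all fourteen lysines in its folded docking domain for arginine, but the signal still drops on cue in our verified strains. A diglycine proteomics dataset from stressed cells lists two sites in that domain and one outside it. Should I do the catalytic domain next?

First make three single arginine mutants at the reported sites, plus the triple. Your fourteen changes may include the one you want, with its effect hidden by the other thirteen, so the docking domain remains open. Extra strains carrying that allele would share the problem.

Measure each variant beside wild type in metaphase, before destruction begins, and then count the G1 cells that keep signal. Include your existing mutant. If it is already faint, its loss says very little, although full brightness would not exclude interference. This is only a possibility, which the smaller mutants will test.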